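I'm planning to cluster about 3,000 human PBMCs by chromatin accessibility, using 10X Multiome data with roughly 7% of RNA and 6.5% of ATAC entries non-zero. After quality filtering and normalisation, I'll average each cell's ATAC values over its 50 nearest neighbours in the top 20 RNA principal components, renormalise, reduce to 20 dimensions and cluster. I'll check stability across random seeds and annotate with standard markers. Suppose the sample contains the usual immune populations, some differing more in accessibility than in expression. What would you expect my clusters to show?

Let's draw what happens to one cell: we replace its ATAC profile with the average of 50 cells chosen entirely by expression. This kind of smoothing suits very sparse data in which RNA neighbours share the same chromatin state. Here we have a comparatively well-filled ATAC matrix, and some populations break that assumption.

Suppose two populations differ in accessibility but intermingle in the top 20 RNA components. Cells from both draw on much the same mixture of neighbours, so their averaged profiles converge. If neighbourhoods are 60% own type, only about 20% of the original contrast remains, and with complete mixing essentially none does. Renormalising cannot bring it back. Populations much smaller than 50 cells, such as plasmacytoid dendritic cells in a sample this size, will also borrow heavily from other types.

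Would our checks notice? Overlapping neighbourhoods make smooth, reproducible clusters, so seeds should agree, and standard markers will happily label the broad lineages.

We should expect clean groups of T cells, B cells, NK cells and monocytes that largely reproduce the RNA structure. Subsets distinguished mainly by accessibility, possibly among naive or memory T cells, will be merged or divided along RNA boundaries. To cluster by chromatin, we should use the unsmoothed ATAC data with TF-IDF and latent semantic indexing, dropping any component that tracks depth. At 6.5% non-zero, that should work well. We can then use RNA for annotation, or build a joint graph that lets both measurements choose neighbours.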